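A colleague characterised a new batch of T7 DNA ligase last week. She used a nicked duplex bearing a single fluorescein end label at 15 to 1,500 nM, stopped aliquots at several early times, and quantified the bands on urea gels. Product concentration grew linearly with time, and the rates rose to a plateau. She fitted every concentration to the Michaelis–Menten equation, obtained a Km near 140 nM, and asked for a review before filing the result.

Her analysis is sound, and the whole range belongs in it. High substrate concentrations deserve suspicion when ligation is followed through the brightening of a quenched molecular beacon. That signal can lag at a few hundred nanomolar and above, lowering apparent rates, and one then fits below the affected range and checks any downturn by another method.

Here the substrate has no quencher, and the rates come from separated bands in stopped samples. The measurement does not depend on how quickly a probe lights up after sealing, so that delay cannot arise. Trimming the series would merely discard the points that best define Vmax.

She should proceed as usual. Product is the ligated fraction multiplied by the starting substrate concentration, and its slope against time is the initial rate. Those rates go into v = Vmax[S]/(Km + [S]), with kcat = Vmax/[E]. Her top concentration is about ten times Km, which constrains the plateau well. After a routine look at the residuals, she can file both constants with confidence intervals and reaction conditions.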